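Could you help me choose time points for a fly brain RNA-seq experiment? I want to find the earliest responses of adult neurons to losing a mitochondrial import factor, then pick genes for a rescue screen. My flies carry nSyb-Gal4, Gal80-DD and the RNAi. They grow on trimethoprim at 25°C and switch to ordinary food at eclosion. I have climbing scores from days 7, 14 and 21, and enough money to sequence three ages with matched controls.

First establish that the neurons start adulthood healthy. Trimethoprim gives only partial repression of nSyb-Gal4 at 25°C, so your earliest expression changes could reflect damage sustained in larvae or pupae. Your screen would then pursue the wrong genes, and climbing scores that begin on day 7 cannot warn you.

1. Restart the knockdown and control crosses at 18°C on food containing 1 mM trimethoprim (0.29 g/L). Keeping them cool through pupation matters most.
2. Transfer adults to ordinary food at 25°C as they eclose.
3. Test climbing on day 1 and weekly, with at least five groups of 10–15 males per genotype. The genotypes should begin level.
4. Examine neuronal mitochondria in larvae, day-1 adults and older adults. Eclosion rates and reporters can overlook leak, and non-neuronal tissue dilutes it in whole-head qPCR.
5. Once the baseline looks sound, use the new curve to sequence day 1, an age just before decline, and an age early in decline.

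This schedule has been tested only narrowly, and mild early defects can persist. Flag genes already altered on day 1 as possibly developmental before ranking candidates.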